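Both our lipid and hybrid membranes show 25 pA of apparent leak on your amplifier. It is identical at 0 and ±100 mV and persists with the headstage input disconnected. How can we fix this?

This is almost certainly a zero offset in the amplifier or digitiser. A real leak would change with voltage and disappear with the input disconnected, so your membranes are not the cause. I would work through it in this order.

1. Let the electronics warm up for about 30 minutes, with the input open and the headstage shielded. Set 0 mV and turn off leak subtraction and any external command.

2. Compare the amplifier's own meter, if it has one, with the recording software. If only the software shows 25 pA, disconnect the amplifier from the digitiser and fit a shorting cap to that digitiser input. A reading that remains points to digitiser calibration or a software offset, so check the channel settings and recalibrate. If it disappears, check the cable and measure the amplifier output with a multimeter. Never short the amplifier output.

3. If the amplifier itself reads 25 pA, run the current zero adjustment or calibration in the manual. The pipette or junction offset control will not help, because it adjusts voltage.

4. If the offset persists, change the gain. A constant offset in pA points to the headstage or early stages, whereas a constant output voltage points to the output stage or digitiser. Swapping in a spare headstage, if available, will help confirm this.

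5. Verify the result with a model cell. A 1 GΩ resistor should give zero at 0 mV and ±100 pA at ±100 mV. Then connect the chamber and null the electrode offset as usual.

Meanwhile, you can keep recording if the offset is stable and the model cell gives the right slope. Subtract the open-input reading, including from existing data, before calculating conductances or fractional blockades.

If it will not zero, drifts or comes with extra noise, the headstage may need repair, for example after static damage. Send us the serial number and short open-input traces at two gains so we can arrange service.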